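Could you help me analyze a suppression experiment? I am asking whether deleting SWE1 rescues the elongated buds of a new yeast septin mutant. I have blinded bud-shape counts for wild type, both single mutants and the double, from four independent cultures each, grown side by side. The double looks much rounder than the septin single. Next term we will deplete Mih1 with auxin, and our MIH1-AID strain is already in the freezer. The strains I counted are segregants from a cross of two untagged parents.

You can analyze these counts as a standard suppression experiment. A degron becomes a concern when it is present in the cells being scored. It can then lower its protein as much as tenfold or so without auxin or TIR1, sparing wild type while changing a mutant's phenotype, even if every strain has it. That calls for protein measurements and tagged versus untagged mutants. Your segregants came from untagged parents, so those extra controls are unnecessary.

1. Confirm each segregant's genotype, and apply one definition of an elongated bud throughout.
2. For each culture, divide the number of normally shaped buds by the number of buds scored. Treat the culture as the replicate, because cells from one flask share their history.
3. Plot all four genotypes. Check that the septin single shows its defect, and see whether swe1Δ alone changes bud shape.
4. Calculate rescue as the mean normal fraction in the double mutant minus that in the septin single.
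5. Calculate its standard error as the square root of (s₁²/4 + s₂²/4), where s₁ and s₂ are the standard deviations among cultures of those two genotypes. Use a Welch t interval. If cultures were paired by day, use the daily differences instead.
6. If the interval lies clearly above zero, credit the rescue to deleting SWE1. Compare the double with wild type and swe1Δ to describe how complete it is.

Word the conclusion in terms of what you scored. Rounder buds would show that elongation depends on Swe1, but they would not show that the septin ring has been repaired. The strain in the freezer has no bearing on this result, and you can write it up from the data you have.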